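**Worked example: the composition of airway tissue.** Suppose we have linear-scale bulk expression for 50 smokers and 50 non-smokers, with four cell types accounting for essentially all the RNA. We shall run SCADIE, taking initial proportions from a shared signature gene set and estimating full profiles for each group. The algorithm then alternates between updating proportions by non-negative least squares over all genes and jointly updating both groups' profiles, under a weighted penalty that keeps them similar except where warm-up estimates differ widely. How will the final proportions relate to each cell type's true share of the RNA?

Bulk expression on a linear scale is the sum of each cell type's profile weighted by its share of the RNA. With four types accounting for essentially everything, the model suits the tissue, and consistently normalised profiles make those weights RNA shares.

One concern is that updating over all genes dilutes the signature information. However, a gene expressed equally in all four types favours no particular mixture, while the many moderately distinctive genes add information. The signature genes also remain in the fit. Serious deterioration would require highly expressed genes to vary strongly for reasons unrelated to composition and dominate the squared error. Average smoking effects are largely accommodated by the separate group profiles, whose penalty relaxes where differences are large, and nothing given suggests that the remaining variation dominates.

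A second concern is that the factorisation is not unique, since compensating changes in profiles and proportions can fit equally well. Yet the profiles are first fitted to the signature-based proportions, with 50 samples per group for four unknowns per gene. The next update therefore tends to return similar proportions, and equally good alternatives exert little pull. This limits drift, although it also means that systematic starting errors can persist.

The final proportions should thus track the true RNA shares closely, given a reasonable signature set, with accuracy similar to the initial estimates and perhaps slightly better. Relative errors will be greatest for rare or closely related types. They will match cell-number fractions only if the types contain similar amounts of RNA per cell.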